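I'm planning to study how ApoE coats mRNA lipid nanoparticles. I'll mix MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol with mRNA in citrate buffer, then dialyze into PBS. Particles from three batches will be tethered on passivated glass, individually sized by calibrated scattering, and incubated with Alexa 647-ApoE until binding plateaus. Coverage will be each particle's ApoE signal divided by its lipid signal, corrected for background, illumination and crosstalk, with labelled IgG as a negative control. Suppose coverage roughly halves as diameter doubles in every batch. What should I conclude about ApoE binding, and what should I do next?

A halving with each doubling of diameter would look like a preference for curved surfaces, but it is also exactly what uniform coating could produce. Dividing protein signal by lipid signal gives surface density for a hollow, single-bilayer liposome, where the amount of lipid grows with area. Your particles have interiors filled with MC3, cholesterol and mRNA. If Rhod-DOPE distributes through that interior, its signal grows with diameter cubed, while surface ApoE grows with diameter squared. The ratio then falls as one over diameter with no change in binding per unit area.

I think that is the likeliest explanation, although I cannot be sure where the dye sits. As a phospholipid it may be enriched at the surface alongside DSPC, in which case the decline could reflect a real difference in binding. Your scattering measurement can distinguish these cases because it gives a size independent of either label.

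The other explanations are less persuasive. Slower binding to large particles should not matter once all sizes have plateaued. Background and crosstalk are already corrected, and IgG checks general stickiness. Energy transfer from rhodamine to Alexa 647 could dim the lipid signal more on small particles, but would have little reason to produce such a clean inverse relationship alone. Agreement among three batches offers no protection against geometry, which they all share.

Draw no conclusion about curvature preference from this ratio. Instead, recalculate coverage from the data you will already have, dividing each particle's ApoE signal by π times its scattering diameter squared. Also plot lipid signal against diameter on logarithmic axes, where a slope near three indicates volume labelling and a slope near two indicates surface labelling. If ApoE per area is flat, the particles are coated equally across sizes. Only if it still falls do you have size-dependent binding, whether from curvature or surface composition.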